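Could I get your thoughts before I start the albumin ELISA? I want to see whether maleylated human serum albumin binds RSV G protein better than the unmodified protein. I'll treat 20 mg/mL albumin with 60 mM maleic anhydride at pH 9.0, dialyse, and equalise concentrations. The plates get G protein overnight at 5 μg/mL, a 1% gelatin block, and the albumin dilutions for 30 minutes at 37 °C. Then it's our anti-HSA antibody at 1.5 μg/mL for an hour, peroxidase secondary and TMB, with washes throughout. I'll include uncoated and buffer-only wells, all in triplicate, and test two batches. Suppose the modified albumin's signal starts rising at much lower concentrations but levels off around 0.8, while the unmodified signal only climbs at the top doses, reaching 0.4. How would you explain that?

Following the albumin through, maleylation turns positive lysines into negative groups, dialysis removes spent reagent, and equalising concentrations corrects for losses. The modification is stable near neutral pH. On the plate, this more anionic protein could bind G's basic heparin-binding region, but it could also stick to gelatin or plastic. That would have to supply much of the 0.8 to mislead you, and your blocked, uncoated wells receiving albumin would show it.

Washing then removes weakly held albumin, so you measure what stays bound. Finally, the antibody has to recognise it, and maleylation may destroy some epitopes. That would mainly scale the modified curve downward without moving its midpoint. To fake an early rise and plateau, recognition would have to improve greatly and saturate the detection system, which is unlikely, especially at an absorbance of 0.8.

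Provided the uncoated wells stay low, I'd conclude that maleylated albumin binds G with much higher apparent affinity and saturates the available sites, while native albumin binds weakly and hasn't reached saturation. Report the modified protein's half-maximal concentration and only a lower bound for the native one. Don't read 0.8 versus 0.4 as twice the binding, since the heights also depend on antibody recognition.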